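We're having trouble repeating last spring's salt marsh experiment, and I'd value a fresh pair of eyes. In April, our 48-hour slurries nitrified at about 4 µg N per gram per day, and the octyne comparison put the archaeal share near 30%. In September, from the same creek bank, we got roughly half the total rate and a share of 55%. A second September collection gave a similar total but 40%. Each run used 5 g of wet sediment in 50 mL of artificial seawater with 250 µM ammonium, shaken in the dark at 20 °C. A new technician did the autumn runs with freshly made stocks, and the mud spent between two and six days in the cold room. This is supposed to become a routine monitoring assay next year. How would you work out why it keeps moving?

I'd suspect cold storage and inconsistent octyne dosing first, possibly on top of a real seasonal change. Convert the shares to rates: octyne-resistant activity was about 1.2 µg N per gram per day in April, then 1.1 and 0.8, while sensitive activity fell from 2.8 to 0.9 and 1.2. You have mostly lost bacterial activity. Weak octyne could move the share, but can't halve the control rate.

I'd work through it in this order:

1. Check the records. See whether the 55% run was stored longest, whether rates used the same dry weight basis, and whether 40% and 55% even differ given replicate error.
2. Check the stocks. Measure ammonium, salinity and pH, and test an independent nitrate standard in seawater. A drop of 0.3 pH units halves free ammonia and tends to hurt bacteria most, so omitted bicarbonate could explain a lot.
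3. Split one fresh, homogenized sample. Have the technician and an experienced colleague each run it with the autumn stocks and an independently made set, with triplicate control, octyne and acetylene bottles. This separates operator from reagents. Add 2, 4 and 8 µM octyne to confirm that inhibition plateaus.
4. Rerun that mud after two, four and six days in the cold room. If the sensitive rate falls, you have your holding limit.
5. If those all agree, look to the marsh. Assay five separate cores at a fixed depth, since including more sulfidic mud can suppress nitrification. Calling it seasonal will take repeat sampling, including next April.

For monitoring, fix the depth, tidal stage, pH and salinity, and start within 24 hours. Measure nitrite plus nitrate at 0, 12, 24 and 48 hours to check linearity, and overlap old and new stocks at each change. Report both absolute rates alongside the share, which can rise even when the archaea haven't changed. Call that share octyne-resistant until validated, since even a correct dose may leave bacteria partly active in some sediments. To check, run spare bottles of spring and autumn mud for two weeks, airing and redosing them. Bacterial amoA rising alongside nitrate under octyne indicates incomplete inhibition.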